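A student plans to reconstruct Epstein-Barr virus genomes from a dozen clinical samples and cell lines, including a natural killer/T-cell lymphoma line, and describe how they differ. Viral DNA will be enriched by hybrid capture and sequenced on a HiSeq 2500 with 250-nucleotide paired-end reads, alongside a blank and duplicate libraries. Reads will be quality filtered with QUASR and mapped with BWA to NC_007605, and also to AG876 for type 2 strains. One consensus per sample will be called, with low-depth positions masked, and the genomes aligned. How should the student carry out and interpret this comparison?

Let's picture what a mapped consensus contains: our sample's bases, written in the reference's order. That works for substitutions in unique sequence. But if a genome has lost several kilobases, we get no coverage there, mask it, and mistake a deletion for missing data. With an inversion, coverage looks normal and the junction reads are clipped, so the change vanishes. Duplicate libraries would agree perfectly, and the blank would stay clean.

That matters here because large deletions and rearrangements recur in EBV from NK/T-cell lymphomas, and just one could be the biggest difference in our set.

Repeats pose a second limit, since 250-nucleotide reads cannot span the major internal or terminal repeat arrays. That is manageable if we exclude them from the comparison.

So we keep the mapping for substitutions and small indels, typing samples by EBNA2 and EBNA3, but also assemble each sample de novo and inspect depth, split reads and discordant pairs, including virus-host junctions. A sharp coverage drop with reads bridging it supports a deletion, whereas a drop without them may be poor capture. Partial drops may indicate mixed genomes. We confirm candidate junctions by PCR and Sanger sequencing, or long reads. Without those structural checks, we can describe sequence variation but cannot say that the genomes are intact or share the same arrangement.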